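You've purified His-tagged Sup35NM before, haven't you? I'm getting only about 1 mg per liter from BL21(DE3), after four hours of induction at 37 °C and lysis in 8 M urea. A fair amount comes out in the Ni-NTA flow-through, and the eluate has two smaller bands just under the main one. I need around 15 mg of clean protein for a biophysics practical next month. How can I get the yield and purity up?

I haven't purified anything myself, but I'd fix the binding first, since you're losing protein you've already made. Use fresh 8 M urea, 100 mM phosphate and 10 mM Tris, adjusted to pH 8.0 just before use, with no EDTA, DTT or imidazole. Batch bind for an hour with 3 to 5 mL of resin per liter of culture, wash at pH 6.3 and elute at pH 4.5.

Try your old flow-through on fresh resin at pH 8. If the protein binds, capacity or pH was the problem. If it doesn't, an anti-His blot will show whether it still has its tag.

The smaller bands are probably truncated NM. Compare the eluate on that blot with cells boiled directly in sample buffer. If the bands are already there, shorten induction to two or three hours. Otherwise, get frozen pellets into urea faster. To remove them, add cation exchange in 8 M urea at pH 6, with a shallow gradient to about 400 mM NaCl.

If expression itself is weak, use fresh transformants of a rare-codon strain such as Rosetta, in 2xYT with 1 mM IPTG. Pilot one liter, then scale for 25 mg to cover losses, probably four to six liters. Store it methanol-precipitated at −80 °C, and redissolve in 6 M guanidine and filter before the practical to remove seeds.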